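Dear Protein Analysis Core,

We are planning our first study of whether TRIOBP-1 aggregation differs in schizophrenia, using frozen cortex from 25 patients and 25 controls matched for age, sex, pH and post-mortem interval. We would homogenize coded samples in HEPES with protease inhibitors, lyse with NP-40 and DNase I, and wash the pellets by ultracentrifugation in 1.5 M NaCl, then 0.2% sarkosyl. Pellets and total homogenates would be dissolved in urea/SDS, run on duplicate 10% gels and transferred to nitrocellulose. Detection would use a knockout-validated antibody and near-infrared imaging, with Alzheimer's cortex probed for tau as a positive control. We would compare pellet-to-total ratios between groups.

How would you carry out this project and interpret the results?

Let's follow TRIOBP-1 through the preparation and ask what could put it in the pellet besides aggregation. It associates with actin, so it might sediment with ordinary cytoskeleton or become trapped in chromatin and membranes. NP-40 and DNase should deal with much of the membrane and chromatin, but what shows that the actin is gone? Filaments survive nonionic detergent, and salt followed by only 0.2% sarkosyl may not clear such an abundant structure. Tau would be recovered either way, so that control cannot tell us.

If aggregates are scarce, even modest retention of normally bound TRIOBP-1 could dominate the pellet. Patients with less of that functional pool could then show an equal or lower ratio despite having more aggregates. Neither matching donors nor dividing by total protein separates the two pools.

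We should therefore make a more stringent fraction, adding dense sucrose washes with Triton, extending the salt and DNase step overnight, and washing twice in 0.5% sarkosyl. Before using the cohort, we would tune this on spare tissue until the pellet has no detectable actin but still holds Alzheimer's tau. We would judge aggregation from that fraction alone, scoring the coded samples as positive or negative if the bands are too faint to quantify.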